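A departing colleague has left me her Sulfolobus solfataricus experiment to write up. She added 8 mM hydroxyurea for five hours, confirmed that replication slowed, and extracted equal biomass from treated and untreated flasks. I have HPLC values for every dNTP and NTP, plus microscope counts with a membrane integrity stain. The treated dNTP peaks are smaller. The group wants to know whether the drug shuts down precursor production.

Comparing peaks per unit biomass is the usual approach, but dead cells keep their bulk after losing nucleotides, which imitates blocked production. Hydroxyurea probably spares this class II ribonucleotide reductase, so I actually expect leftover dNTPs.

I will check whether summed NTPs follow intact counts. If they do, I will compare dNTP/ΣNTP between flasks. If not, I will compare amounts per intact cell.

Relative dATP, dGTP and dTTP might double or triple while dCTP drops by up to half. Evidence is limited and mixed, so I must verify all four here.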